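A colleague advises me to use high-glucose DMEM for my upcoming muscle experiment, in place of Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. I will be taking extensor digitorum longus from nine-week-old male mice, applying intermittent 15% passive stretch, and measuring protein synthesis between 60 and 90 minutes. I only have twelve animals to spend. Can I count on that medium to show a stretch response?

Yes. With that muscle, those mice and that protocol, stretch increases both synthesis and mTOR signaling in high-glucose DMEM. In your supplemented Krebs, signaling increases but synthesis does not detectably follow. The reason is unsettled, but the switch itself is tested and works.

Warm the DMEM to 37 °C, bubble it with 95% O₂ and 5% CO₂, and change it half-hourly. Rest each animal's opposite muscle in DMEM too. Because p70S6K Thr389 phosphorylation goes up in both media, judge success on your rig by ³H-phenylalanine incorporation during your planned window.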